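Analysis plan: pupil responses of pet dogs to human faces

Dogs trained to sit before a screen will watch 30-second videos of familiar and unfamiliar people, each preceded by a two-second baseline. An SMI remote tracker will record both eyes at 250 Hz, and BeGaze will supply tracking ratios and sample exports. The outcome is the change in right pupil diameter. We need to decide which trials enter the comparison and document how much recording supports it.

Inclusion will depend on sample counts and blink durations in the right eye. A tracking ratio of 80% will serve only as a preliminary filter. SMI leaves blink-labeled samples out of its loss count, and its blink events appear to have no duration cap. Signal lost when a dog turns away could thus be recorded as one long blink, and a score of 98% can coexist with less than two-thirds coverage.

1. We will export each eye's timestamps, diameters and event labels without smoothing or interpolation. The eyes will be kept separate because their losses can differ.

2. A sample will be valid if its diameter is positive and it carries no blink label. Measured seconds will equal valid right-eye samples divided by 250. Coverage will equal measured seconds divided by 30.

3. Any right-eye blink longer than 5,000 ms will disqualify the trial. We will also review coverage, since repeated short gaps escape this rule.

4. Baselines must contain at least 200 valid samples and no blink longer than 500 ms, because a poor baseline distorts the entire corrected response.

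5. We will delete 100 ms on both sides of every blink, complete other cleaning, and count again to obtain usable seconds.

6. We will report the median and minimum measured and usable seconds among retained trials, and the number removed by each rule.

Support for these thresholds is limited, and they may need adjusting for dogs. Before comparing conditions, we will review our distributions of blink duration and coverage and plot coverage against the tracking ratio. For discrepant trials, we will overlay blink labels on both pupil traces and treat prolonged or one-eyed gaps as probable tracking loss. Recruitment will allow for many trials failing after the preliminary filter.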